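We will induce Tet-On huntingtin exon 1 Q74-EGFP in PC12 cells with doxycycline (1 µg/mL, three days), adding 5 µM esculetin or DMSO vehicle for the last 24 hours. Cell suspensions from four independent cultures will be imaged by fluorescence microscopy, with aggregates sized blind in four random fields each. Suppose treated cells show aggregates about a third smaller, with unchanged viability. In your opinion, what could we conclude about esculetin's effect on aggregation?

Let's draw the timeline first. We have 48 hours of identical induction, followed by 24 hours with esculetin or vehicle. If size means projected area, a one-third reduction corresponds to roughly 45% less volume for a compact inclusion. If it means diameter, the reduction is about 70%.

Could esculetin simply be turning down Tet-On expression? With roughly steady synthesis, the last day supplies about a third of all the protein made, and perhaps half or more of what remains after turnover. Existing messenger RNA and soluble protein would also keep feeding inclusions for a while. We would therefore need a substantial fall in synthesis, although inclusions that form late would be more sensitive. Doxycycline at about 2 µM is normally at or near saturation, leaving room for some decay, and we have no particular reason to expect 5 µM esculetin to shut this system down in cells with unchanged viability. Suppression is possible, but it is not the leading explanation.

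We should also consider the optics, because esculetin is a fluorescent coumarin and added background could shift the apparent edge of an aggregate. However, it absorbs mainly in the near ultraviolet and emits blue light, so it is poorly excited at the roughly 488 nm used for EGFP. Micromolar compound set against densely packed EGFP is very unlikely to shrink the measured size by a third.

We could reasonably conclude that esculetin reduces the size of Q74-EGFP aggregates in these cells at a non-toxic dose, consistent with slowed aggregate growth over the final day. Size alone does not tell us whether it acts directly on assembly or through cellular handling of the protein, or whether aggregate number and oligomer levels fall. To take the mechanism further, we would count inclusions per cell and measure soluble and insoluble Q74-EGFP, which would also check expression.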